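A database search identifies peptides by matching their mass spectra to predicted protein fragments. It customarily allows two sites left uncut by the digesting enzyme. Rapid digests can contain mostly longer fragments with more uncut sites, and these real peptides are never scored.

Similarly, FTMap finds drug-binding pockets by counting clusters of simulated probes. Its cutoff, taken from soluble proteins, rejects many real regulatory pockets in G protein-coupled receptors, probably partly because other sites draw probes away. Both limits suit one kind of positive and exclude another.

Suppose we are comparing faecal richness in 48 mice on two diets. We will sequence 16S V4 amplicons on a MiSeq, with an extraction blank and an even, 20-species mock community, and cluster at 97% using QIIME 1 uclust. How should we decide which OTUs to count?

The mock invites us to set a limit using only easy positives. Like thorough digests or soluble proteins, its abundant members pass a rule that other real cases fail. Here those cases are rare gut organisms, whose loss would lower richness and could conceal a diet effect. Leniency alone is insufficient, though, because uclust can generate hundreds of spurious OTUs.

1. Drop OTUs with one or two reads overall, then provisionally those below 0.005% of total reads.
2. Tabulate retention in faeces and mock at neighbouring cutoffs, blind to diet. Lower the cutoff if it removes credible OTUs abundant in a few mice. Never raise it just to correct the mock.
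3. If the mock stays several-fold too rich, inspect the surplus for chimeras and contamination, and switch to UPARSE, mothur or a denoiser, which usually leave far fewer artefacts.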